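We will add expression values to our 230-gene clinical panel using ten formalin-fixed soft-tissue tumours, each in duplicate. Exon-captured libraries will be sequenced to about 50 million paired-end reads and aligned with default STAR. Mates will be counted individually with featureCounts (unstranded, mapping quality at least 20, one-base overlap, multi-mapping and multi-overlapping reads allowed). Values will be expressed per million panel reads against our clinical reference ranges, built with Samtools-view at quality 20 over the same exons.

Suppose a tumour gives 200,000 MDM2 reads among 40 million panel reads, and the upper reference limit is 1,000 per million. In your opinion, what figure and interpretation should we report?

The arithmetic gives 5,000 per million, so the question is whether anything makes that incomparable with your reference range. The counter is the obvious candidate, but your settings closely reproduce Samtools: both count individual mates, ignore strand and accept a one-base overlap. Allowing multi-mappers adds essentially nothing, because STAR gives them mapping qualities of 3 or less and your threshold removes them. Junction reads could be counted twice if you summed exon rows, so use gene-level totals and the same denominator definition. The remaining differences should be small, roughly a few percent, whereas reaching the reference limit would take a fivefold error.

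Among the handling steps, formalin fragments RNA and makes overlapping mates more common, but this affects both MDM2 and the denominator. The capture probes also bind residual genomic DNA, which could add reads from an amplified MDM2 locus. To explain the elevation, however, DNA would have to supply about four-fifths of the MDM2 reads. That is unlikely in a DNase-treated clinical RNA preparation and would be apparent as few spliced reads and coverage running into introns.

I would report MDM2 at 5,000 reads per million panel reads, five times the upper reference limit, and interpret it as overexpression. With appropriate morphology, this supports an MDM2-amplified tumour such as well-differentiated or dedifferentiated liposarcoma, particularly if CDK4 is also raised. Expression does not itself measure copy number, so use FISH or a DNA assay if the diagnosis depends on demonstrating amplification.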